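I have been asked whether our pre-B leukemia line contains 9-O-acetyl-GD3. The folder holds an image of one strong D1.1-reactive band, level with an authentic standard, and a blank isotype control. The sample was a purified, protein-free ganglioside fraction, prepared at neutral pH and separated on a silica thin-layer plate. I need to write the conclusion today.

The usual reading equates D1.1 signal with the ganglioside, which fails when glycoproteins bearing similar sugars are present. Their O-acetyl groups can survive blotting, and pre-B leukemia lysates give numerous bands, including one near 75 kDa and one near 100 kDa attributed to sialylated nucleolin. Whole-cell staining is therefore ambiguous too.

This sample, however, is purified lipid, so no protein can contribute. The band matches the standard and the control is clean. I will read the plate normally and report that 9-O-acetyl-GD3 is detected.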